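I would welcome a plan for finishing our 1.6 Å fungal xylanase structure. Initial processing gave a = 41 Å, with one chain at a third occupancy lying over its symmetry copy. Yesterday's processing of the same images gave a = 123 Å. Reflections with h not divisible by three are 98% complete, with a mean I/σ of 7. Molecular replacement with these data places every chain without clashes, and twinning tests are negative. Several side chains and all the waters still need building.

Refine conventionally in the 123 Å cell and deposit in that cell. The deciding fact is that the reflections with h not divisible by three have real, measured intensity. Your crystal has the longer repeat, and the first processing averaged it away.

An artificial supercell is useful when a fractionally occupied molecule overlaps its mate and no such reflections can be seen. One then reindexes, lets REFMAC5 calculate the absent terms, keeps translated chains identical and collapses the model afterward. Doing that here would replace observations with calculations and erase real differences between chains.

Confirm the space group in the long cell and choose a free-R set covering strong and weak reflections alike. If you reuse the refined model, carry over the earlier assignments. Start all chains at full occupancy, then alternate REFMAC5 with rebuilding in Coot. Local NCS restraints are reasonable initially, but allow each chain its own side-chain conformations and waters where the density supports them. Check geometry, R-free and the difference map as you would for any structure.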